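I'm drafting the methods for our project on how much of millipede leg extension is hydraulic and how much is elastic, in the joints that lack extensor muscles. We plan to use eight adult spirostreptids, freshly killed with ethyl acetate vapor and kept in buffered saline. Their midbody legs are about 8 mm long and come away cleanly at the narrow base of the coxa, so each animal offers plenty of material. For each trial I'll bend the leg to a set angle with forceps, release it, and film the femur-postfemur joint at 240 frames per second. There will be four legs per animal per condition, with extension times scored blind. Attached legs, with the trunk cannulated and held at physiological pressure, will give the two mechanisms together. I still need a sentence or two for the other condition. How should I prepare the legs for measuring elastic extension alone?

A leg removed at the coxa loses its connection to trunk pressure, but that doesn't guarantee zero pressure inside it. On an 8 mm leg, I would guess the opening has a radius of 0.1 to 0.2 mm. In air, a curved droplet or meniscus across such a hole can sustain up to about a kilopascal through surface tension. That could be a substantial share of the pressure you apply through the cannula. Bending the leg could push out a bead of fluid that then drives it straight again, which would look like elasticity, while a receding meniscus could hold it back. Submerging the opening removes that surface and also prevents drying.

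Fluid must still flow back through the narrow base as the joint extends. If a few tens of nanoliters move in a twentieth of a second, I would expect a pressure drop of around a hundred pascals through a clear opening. But what if the opening is not clear? My radius is only a guess, halving it raises the resistance sixteenfold, and torn muscle or folded membrane could close so narrow a passage even under saline. Bending would then pressurize the trapped hemolymph, which would push the joint straight on release. A whole detached leg therefore risks keeping its own hydraulics, and the film would credit that extension to elasticity.

The safest preparation removes the narrow base altogether and gives the fluid a wide exit on each side of the joint. Shortening the leg also reduces its mass and drag, so I would not read the ratio of extension times as each mechanism's share of the force.

I would write: "To measure elastic extension alone, the femur-postfemur joint will be isolated under saline by cutting across both adjoining segments at mid-length, leaving both ends open to the bath and the joint membrane intact. The submerged joint will then be bent to the same angle, released and filmed as for attached legs."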